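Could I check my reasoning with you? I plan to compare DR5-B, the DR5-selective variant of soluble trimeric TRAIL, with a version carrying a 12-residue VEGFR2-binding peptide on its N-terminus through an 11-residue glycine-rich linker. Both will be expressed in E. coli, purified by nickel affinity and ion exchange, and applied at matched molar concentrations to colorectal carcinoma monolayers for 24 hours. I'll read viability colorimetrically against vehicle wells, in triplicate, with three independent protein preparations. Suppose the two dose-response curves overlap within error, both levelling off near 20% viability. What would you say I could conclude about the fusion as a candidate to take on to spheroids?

If overlapping curves were to mislead me here, what would have gone wrong? My first thought is that the peptide and linker could obstruct DR5 binding. But TRAIL binds its receptors in the grooves between subunits, and its N-terminus generally tolerates additions, particularly on a flexible linker. A loss of binding large enough to matter should also shift the curve to the right. A shared plateau alone could conceal that, since it may just reflect resistant cells, but overlap through the descending part argues against it.

Next I wonder whether the proteins could behave identically because they have become identical. An exposed peptide and linker can be clipped in E. coli, and three preparations could all be clipped alike without the viability controls noticing. Nickel purification would not necessarily exclude this, because the TRAIL core can itself bind the resin. Still, most of the material would have to be cleaved to hide a substantially inactive fusion. Short N-terminal extensions usually survive, so I consider that unlikely, and the intact mass measured during routine characterization would settle it.

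Finally, would I be wrong to read the lack of improvement as a failed design? Yes, because this assay mainly reports direct DR5-mediated killing. The carcinoma cells may carry little VEGFR2, and a monolayer has neither vasculature nor a delivery barrier, so the peptide has little opportunity to help.

I'd conclude that the fusion retains DR5-B's potency and maximal effect in these cells, within the assay's precision, and is a reasonable candidate to take on to spheroids. The result doesn't establish VEGFR2 binding or any added benefit. I'd carry unfused DR5-B forward at matched molar doses and include VEGFR2-positive cells, such as endothelial cells in co-culture, if the aim is to see what the peptide contributes.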